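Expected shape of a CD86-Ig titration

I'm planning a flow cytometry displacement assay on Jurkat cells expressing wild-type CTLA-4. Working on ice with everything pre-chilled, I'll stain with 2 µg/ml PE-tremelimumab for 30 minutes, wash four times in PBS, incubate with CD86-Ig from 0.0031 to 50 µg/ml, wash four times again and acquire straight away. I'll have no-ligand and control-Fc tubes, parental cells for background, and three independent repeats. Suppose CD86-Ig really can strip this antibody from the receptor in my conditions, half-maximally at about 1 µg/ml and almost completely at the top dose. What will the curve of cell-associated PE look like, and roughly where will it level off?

If I imagine this experiment misleading me despite good controls, the likeliest story is that some PE ended up where CD86-Ig could not reach it. CTLA-4 is endocytosed rapidly and constitutively, so antibody bound to warm cells is carried inside, where it goes on fluorescing. I would then see a high plateau and wrongly conclude that displacement was partial. The no-ligand and control-Fc tubes would look normal, and parental cells would not reveal the problem because they have no receptor to carry the antibody in.

But when would that happen here? The cells are stained on ice, everything is pre-chilled, and acquisition is immediate. Endocytosis and recycling are essentially stopped at that temperature, so the antibody labels only the surface pool and stays there. To leave a plateau at, say, 30%, about that share of the label would have to enter the cells before being stripped. That would take real warming, which I don't expect with cold washes and a chilled centrifuge. Warming at the cytometer comes too late to matter, since the displaced antibody has already been washed away.

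I also wonder about leaky cells, whose large intracellular CTLA-4 pool could stain brightly and exchange poorly. They should be a small minority in a healthy Jurkat culture, however, and would barely move the median of a live-cell gate.

So I expect a falling sigmoid against log CD86-Ig concentration, levelling off close to the parental-cell background. Taking the background-subtracted no-ligand signal as 100% and assuming a slope near one, I would roughly estimate 100% at 0.0031 µg/ml, 90% at 0.1, 50% at 1, 10% at 10 and a few percent at 50 µg/ml. Control Fc should stay near 100%, and the curve should just be flattening onto its floor at the top dose or two.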